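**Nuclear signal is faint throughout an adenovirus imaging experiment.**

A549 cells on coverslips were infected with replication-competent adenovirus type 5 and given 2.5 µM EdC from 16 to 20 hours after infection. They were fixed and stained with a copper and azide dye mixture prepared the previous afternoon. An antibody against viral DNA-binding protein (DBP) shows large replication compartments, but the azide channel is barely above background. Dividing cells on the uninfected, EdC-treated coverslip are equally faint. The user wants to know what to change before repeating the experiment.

A hasty diagnosis would blame the nucleoside and replace a label that suits these cells. EdC does fail to label adenoviral DNA usefully in the E1-complementing lines HEK293 and HER911, even while the virus replicates. Those lines call for 5-vinyl-2′-deoxyuridine and the intercalating probe acridine orange–6-methyl-tetrazine. These coverslips carry A549 cells, however, which incorporate EdC into viral DNA. The likely fault is the day-old mixture, because ascorbate oxidizes on standing and can no longer keep copper in its active state.

Keep EdC and repeat the usual procedure.

1. Prepare infected coverslips with and without EdC, along with an uninfected, dividing culture that will receive EdC.
2. Give the labeled cultures 2.5 µM EdC from 16 to 20 hours after infection.
3. Fix for 15 minutes in 3% paraformaldehyde, quench for 10 minutes in 25 mM ammonium chloride, and permeabilize for 5 minutes in 0.5% Triton X-100.
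4. Block and immunostain DBP, choosing a secondary antibody that is spectrally separate from the azide dye.
5. Assemble the click mixture according to the supplier's directions, adding freshly dissolved ascorbate last. Use it immediately, and keep EDTA and sodium azide out of the reaction buffer.
6. Incubate for about 30 minutes at room temperature in the dark. Wash, counterstain the nuclei, and mount.
7. Image all coverslips with the same settings.

Examine the uninfected control first. Bright S-phase nuclei show that detection is working. If they remain faint, check the dye, the copper solution, the EdC stock, and the microscope filters. Then examine the infected cells, where signal should coincide with DBP and clearly exceed that on the coverslip without EdC. Once both checks pass, continue the experiment with the same label.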